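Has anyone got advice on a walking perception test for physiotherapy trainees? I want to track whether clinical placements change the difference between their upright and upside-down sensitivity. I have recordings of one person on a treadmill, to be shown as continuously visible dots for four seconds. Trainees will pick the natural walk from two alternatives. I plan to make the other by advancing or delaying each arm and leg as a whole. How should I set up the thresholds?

Shifting whole limbs is the natural choice because it seems to target the body's configuration, but it can leave you without an inversion cost to track. With two fighting figures in short-lived dots, it gives about equal thresholds upright and inverted. Giving the joints inside each limb different time offsets makes thresholds for those fighters roughly double with inversion. A flat result with your scheme would therefore not, by itself, mean that trainees weren't processing biological motion.

The difference between the schemes isn't established for a lone walker with continuous dots and four-second clips. Try both before the placements start:

1. Leave off the head and select three limbs at random, keeping three joints on each.
2. Draw three random time offsets for the scrambled walk.
3. For the within-limb condition, assign those three offsets to each limb's joints in random order. This is the essential addition, because it breaks up the limb's internal motion.
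4. For the whole-limb condition, give each limb one of the same three offsets, shared by all its joints. The conditions now contain the same overall shifting and differ only in which joints move together.
5. Pair each scrambled walk with an intact one, using the dot settings and duration you intend for the real test. Flip both walks on upside-down trials, and interleave the two schemes.
6. Vary the offset spread to estimate four 75 percent correct thresholds per trainee, one for each combination of scheme and orientation.
7. For each scheme, divide the trainee's inverted threshold by the upright threshold, then compare the ratios across your pilot group.

If your software already offers conventional temporal scrambling of individual joints, that also breaks up limbs and gives an inversion cost, so it needs no replacing.

A reliably larger within-limb ratio tells you that the choice matters for your walker as well. Run that comparison, and make within-limb offsets your default for following the trainees.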